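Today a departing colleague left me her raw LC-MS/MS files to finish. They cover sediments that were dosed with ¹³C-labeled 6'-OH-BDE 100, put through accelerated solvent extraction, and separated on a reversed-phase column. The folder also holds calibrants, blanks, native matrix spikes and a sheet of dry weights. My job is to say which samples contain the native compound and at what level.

What matters most is that this analyte ends up in two places on the chromatogram. Native and label alike transform into an OH-pentaBDE of unknown identity, which shares their transitions and comes off just before them. The extraction drives this further than the calibrants would suggest. Picking only the familiar peak would depress recoveries and might turn real positives into nondetects. The label rescues that approach only if both forms convert equally and enough parent survives.

Here is my order of work.

1. I confirm that the label went in before extraction, then overlay a matrix spike on a calibrant. In both channels I note the gap between the peaks and estimate the converted fraction, as I have no reliable value to borrow.

2. I open the window to hold the pair with a margin for matrix shifts. In each file, I look at the labeled trace first to fix both positions.

3. I examine both native positions, even if the parent's is empty. A signal qualifies only with a coeluting labeled counterpart and the confirmation transition. Anything else could be another OH-pentaBDE and is excluded.

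4. I add parent and product areas within each channel and define R as the native sum divided by the labeled sum. Calibrants and blanks get identical treatment.

5. I regress calibrant R on the native/labeled concentration ratio to obtain slope a and intercept b. Then C (ng/g) = [(R − b)/a] × M/W, where M is added label in ng and W is dry mass in g. Recoveries also come from the sums.

6. I check that the product makes up a similar proportion in both channels. If not, I suspect a hidden isomer, standard impurity or unequal conversion. I mark any finding supported solely by product.

Whether the two species respond alike is unknown, and true sediment levels could still approach double my figures. The native spike and label recoveries therefore belong in my results table. I won't extend summing to another congener or extraction without evidence from extracted spikes.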